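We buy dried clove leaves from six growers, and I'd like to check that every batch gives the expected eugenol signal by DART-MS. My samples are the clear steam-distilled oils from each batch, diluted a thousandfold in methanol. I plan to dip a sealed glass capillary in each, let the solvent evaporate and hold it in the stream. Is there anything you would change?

Your plan is fine. Extra containment matters when dried leaves or powders themselves enter the gas, because they can shed solids into the inlet. That is when I would clamp them inside a folded filter-paper cone. Distillation has already left your leaf tissue behind, and the diluted oil forms only a thin film.

Go ahead with a fresh capillary for each sample, keeping position and exposure time constant. Run a eugenol standard, put solvent blanks between batches, and treat a matching ion clearly above the blank as a presumptive positive.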